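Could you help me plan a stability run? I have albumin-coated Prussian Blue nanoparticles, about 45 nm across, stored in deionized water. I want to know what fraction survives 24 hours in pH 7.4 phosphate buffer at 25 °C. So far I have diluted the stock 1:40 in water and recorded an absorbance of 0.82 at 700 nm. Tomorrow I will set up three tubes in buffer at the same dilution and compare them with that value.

Take your 100% value from each buffer tube immediately after mixing. On moving from water to pH 7.4, the Prussian Blue band shifts to shorter wavelengths and drops by roughly a fifth within seconds. This change is reversible and is not decomposition, but dividing by 0.82 would count it as loss. It could exceed a whole day's real degradation.

1. Bring the buffer to 25 °C and blank with it.
2. Add stock to one tube, mix, and read within a minute. Start the other tubes the same way.
3. Stay at one wavelength, preferably the peak in buffer, around 685–690 nm.
4. Take several readings over the first few minutes, then continue to 24 hours. If the early decline is fast, extrapolate back to the mixing time.
5. For each tube, calculate percent remaining as 100 × A(buffer, time t) / A(buffer, time zero), using blank-corrected values.
6. Check that the pH holds steady.

The step depends on the formulation, so do not substitute a fixed correction. Keep your water dilution as a separate stability control.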